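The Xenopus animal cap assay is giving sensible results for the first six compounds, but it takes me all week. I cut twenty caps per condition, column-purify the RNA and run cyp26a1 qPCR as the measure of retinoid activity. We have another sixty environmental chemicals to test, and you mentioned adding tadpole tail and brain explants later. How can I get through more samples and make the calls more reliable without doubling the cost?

I'd screen whole embryos and save caps for confirming hits, since cutting is probably your bottleneck. Expose early gastrulae for four to six hours in multiwell plates, five per well, then use magnetic bead extraction and one-step RT-qPCR, duplexing cyp26a1 with odc1. Check this against your first six compounds, because endogenous expression may mask weak agonists. If it does, try five to eight caps with direct lysis.

Spend the savings on three independent clutches, each with vehicle and retinoic acid controls. Screen at two non-toxic concentrations, fix your hit threshold beforehand from vehicle variation, and reserve dose curves for hits. To catch antagonists, add a submaximal retinoic acid co-treatment.

Leave tail and brain explants until you have a few confirmed hits. Retinoid targets can underreport in some tissues, so check in each that retinoic acid raises cyp26a1 and an RAR antagonist lowers it. If not, test another target, such as crabp2.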